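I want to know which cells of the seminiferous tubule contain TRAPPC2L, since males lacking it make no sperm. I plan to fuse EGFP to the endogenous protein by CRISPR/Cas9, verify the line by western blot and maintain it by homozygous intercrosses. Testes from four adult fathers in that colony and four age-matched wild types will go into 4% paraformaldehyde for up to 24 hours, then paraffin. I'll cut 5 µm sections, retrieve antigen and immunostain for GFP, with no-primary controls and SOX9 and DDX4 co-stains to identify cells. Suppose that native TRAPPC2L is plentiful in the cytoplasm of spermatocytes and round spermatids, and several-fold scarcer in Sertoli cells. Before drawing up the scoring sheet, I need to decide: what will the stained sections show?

EGFP, at about 27 kDa, is larger than TRAPPC2L, at about 16 kDa, so it could plausibly hinder assembly into the TRAPP complex or destabilize the protein. The breeding scheme, however, tests this directly. Males lacking TRAPPC2L make no sperm, whereas the sampled males are homozygous fathers whose only source is the fusion. It therefore works well enough in the very tissue being examined, and the western blot can confirm that it remains full length. A mild defect is possible, but reversing the pattern would require a several-fold change in abundance selectively in one cell type. With endogenous regulation and preserved fertility, that is unlikely.

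Fixation sets penetration against cross-linking. A mouse testis is roughly 4 to 5 mm across its short axis, so formaldehyde must travel about 2 mm, which takes several hours. Overnight to 24 hours is adequate, although a much shorter fixation could leave the centre poorly preserved. Paraffin processing largely destroys EGFP fluorescence, but antibody detection after retrieval does not depend on it. Any remaining fixation gradient extends over hundreds of micrometres and should affect neighbouring Sertoli and germ cells similarly.

Background matters most for the weakest signal. Leydig cells autofluoresce, but lie outside the tubules, and the wild types will reveal nonspecific staining within them. A 5 µm section is thinner than a round spermatid or spermatocyte, roughly 10 to 18 µm across, so their cytoplasm can be assigned confidently. Thin Sertoli processes between bright germ cells will be harder to read.

The sections should show strong cytoplasmic GFP staining in DDX4-positive spermatocytes and round spermatids, weaker staining around SOX9-positive Sertoli nuclei, and essentially normal tubules, with only background in the controls. The sheet can grade intensity by cell type and tubule stage, scoring Sertoli cells from their perinuclear cytoplasm and distinguishing weak signal from signal not above wild type.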